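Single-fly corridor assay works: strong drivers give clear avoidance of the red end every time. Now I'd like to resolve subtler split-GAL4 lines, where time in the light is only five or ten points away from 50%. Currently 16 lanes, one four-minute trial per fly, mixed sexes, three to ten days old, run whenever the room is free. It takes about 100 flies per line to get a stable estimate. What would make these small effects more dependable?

First, measure effects from a matched control rather than from 50%. Empty split-GAL4 flies carrying the effector can be attracted to red light, possibly by as much as the effects you're after, and more flies won't remove that bias. If controls spent 58% of their time in the light, say, a line at 58% would be neutral and one at 50% would show relative avoidance. The offset in your corridors may be large or negligible, so run empty-split controls with the same effector and retinal feeding in every session, rotating lanes. Ordinary empty GAL4 can have a different baseline and is no substitute.

The biggest gain in precision should come from testing each fly repeatedly with the lit end swapped. A single trial mixes the light response with that fly's side bias and wherever it happened to pause. Try five minutes of dark acclimation, then eight one-minute trials, four per side in shuffled order, with 30 to 60 seconds of darkness between. Use two-minute trials if flies cross only a few times a minute, and check that responses don't fade. The fly remains the unit of replication.

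After that, I'd make these changes in order:

- Use one sex, aged four to seven days, in a fixed window of two or three hours, because activity varies with all three. Your existing data may show which matters most.
- Standardize retinal feeding, for example three days at 0.4 mM in darkness, and allow two days after CO2.
- Score the fraction of boundary approaches that end in reversal, which is less affected by long pauses. Set a minimum activity criterion beforehand, using the dark period.
- Pilot half, double and four times your intensity. Sparse splits may need more light than strong drivers, so pick the setting that best separates them from controls.

To see what you've gained, run one subtle line and its control with about 40 flies each, and compare each fly's scores across two side-balanced halves of its trials. Poor agreement means more trials will help, while consistent individual differences mean you need more flies.

If the standard deviation between flies falls to 15 points, 80% power takes about 36 flies per genotype for a ten-point difference, but about 140 for five points. For the smallest effects, adding lanes is therefore the practical fallback. Either way, spread each line over three days and two independent crosses.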